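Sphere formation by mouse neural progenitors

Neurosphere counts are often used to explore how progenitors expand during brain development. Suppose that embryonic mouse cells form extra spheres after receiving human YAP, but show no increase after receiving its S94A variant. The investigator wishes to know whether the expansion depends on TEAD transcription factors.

Answering this requires lowering TEAD while leaving YAP intact. S94A also impairs association with SRF and can erase responses that TEAD loss enhances. The limited evidence is mammary, so neural cells need their own test. Introduce vector or wild-type YAP alongside control shRNA or shRNA covering every expressed Tead paralog. Verify reduced Cyr61 and Ankrd1, then calculate what fraction of the YAP-minus-vector sphere increase survives knockdown. Losing nearly all of it in healthy cultures supports dependence, whereas an undiminished or larger increase argues against it.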